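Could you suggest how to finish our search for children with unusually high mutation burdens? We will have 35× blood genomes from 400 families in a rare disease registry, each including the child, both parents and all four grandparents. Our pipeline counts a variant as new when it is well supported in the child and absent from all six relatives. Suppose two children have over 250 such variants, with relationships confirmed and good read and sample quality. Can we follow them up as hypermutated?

Yes, the ordinary analysis is appropriate for your counts.

The concern with extreme counts arises when a parent's blood is the only evidence that a variant was not inherited. If most of those blood cells have lost the transmitted allele across a region, hundreds of inherited variants look new. Your definition also requires absence from all four grandparents. A block of variants hidden in a parent's blood, whether by deletion or copy-neutral loss, would still be seen in the grandparent who passed it down. Your pipeline would reject those variants before they reached the count.

Fit counts against paternal and maternal age with a negative binomial model and an identity link. Test high studentized residuals against a t distribution with 397 degrees of freedom at P < 0.05/400. With typical children near 60–70, expect both of yours to pass comfortably. Keep both families, and proceed to parental phasing, allele fractions and mutational signatures to work out where and how the extra mutations arose.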